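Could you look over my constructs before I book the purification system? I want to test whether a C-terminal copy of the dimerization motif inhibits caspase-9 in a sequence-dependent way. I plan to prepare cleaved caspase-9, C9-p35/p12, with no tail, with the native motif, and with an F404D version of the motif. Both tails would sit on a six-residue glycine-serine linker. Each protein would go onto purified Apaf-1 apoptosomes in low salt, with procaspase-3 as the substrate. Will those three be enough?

Those three are enough. What decides it is that you are using C9-p35/p12. The F404D tail spares this cleaved form on apoptosomes, even in low salt, so it is a valid negative control for you.

My answer would change for the full-length uncleavable enzyme, ProC9-TM. On apoptosomes, that form is completely inhibited by the F404D tail, despite the mutation's ability to disrupt the native interface. It needs a scrambled motif of unchanged composition on the same linker. Your experiment gives you no reason to build one.

Measure the concentration of each purified protein, then add equal amounts to aliquots of a single apoptosome mixture in your assay buffer. Add procaspase-3, stop the reactions at matching times and compare cleavage on one gel. The native tail should inhibit, and the F404D fusion should look like the protein with no tail. That pattern shows that the block depends on the appended sequence and can't be blamed simply on lengthening the protein.

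Book the system and purify the set you have designed.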